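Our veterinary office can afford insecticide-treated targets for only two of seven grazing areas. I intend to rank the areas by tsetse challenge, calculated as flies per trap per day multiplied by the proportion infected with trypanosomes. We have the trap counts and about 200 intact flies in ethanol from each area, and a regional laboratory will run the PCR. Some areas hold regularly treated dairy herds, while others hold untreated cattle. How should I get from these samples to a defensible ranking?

Ask the laboratory to extract heads with proboscises and leave the abdomens out, because your ranking depends on what counts as infected. Trypanosome DNA from a meal reportedly survives up to eight days in the abdomen, but just one in the head.

Residue contributes roughly q × w / f, with q the fraction of infected meals, w the detection window and f the feeding interval. At three-day intervals, areas with 1% and 6% infected meals could show about 3% and 16% whole-fly positivity from residue alone. That could reorder your list. Heads reduce those figures to about 0.3% and 2%.

1. Remove each head with a new blade and store the body.
2. Freeze, crush and column-purify it into 60 µL.
3. Run ITS1 PCR, verifying negatives with a tsetse PCR. Score T. vivax, T. congolense and also T. brucei, which heads yield surprisingly often. The extract also serves for Sodalis.
4. Multiply catch rate by head positivity, and bootstrap over traps to see whether the top two hold.

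This index is a proxy that misses midgut-only infections and does not prove transmission. The clearance times are provisional, so compare some paired abdomens if funds allow.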